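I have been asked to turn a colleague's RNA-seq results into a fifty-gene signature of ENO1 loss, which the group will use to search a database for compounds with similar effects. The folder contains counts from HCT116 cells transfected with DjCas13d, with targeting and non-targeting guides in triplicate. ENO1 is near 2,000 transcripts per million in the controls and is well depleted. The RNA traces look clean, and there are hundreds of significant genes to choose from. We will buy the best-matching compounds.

A quick top-fifty list could have us buying compounds that mimic general RNA damage instead of ENO1 loss. At this expression level, the target will activate a great deal of Cas13d, which then cuts bystander transcripts. DjCas13d can move hundreds of genes in either direction while leaving traces as clean as these. The controls contain idle enzyme, so the subtraction leaves the artifact in. Tighter statistics would not remove it.

I will work in this order.

1. I will record ENO1 as a risky target, since it is comfortably within the top 5% of transcripts.

2. I will map the existing reads to the Cas13d construct. Lower counts in targeted samples would add to my concern, but steady counts would not clear the data.

3. I will ask for a repeat with hfCas13d and the same spacer. This is the essential change, because I expect similar depletion with far fewer spurious genes. If knockdown is inadequate, we will test more guides. Diluting DjCas13d will not do, as it can distort expression even at modest knockdown.

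4. Labs have not all found the same ranking, so we will test both enzymes with an untargeted fluorescent reporter before sequencing. For each, I will divide the targeting-guide signal by the non-targeting signal at 24 to 48 hours. A repeatable value below one points to collateral cutting, though a value of one guarantees nothing.

5. We will spend the new libraries on hfCas13d with targeting and non-targeting guides.

6. I will build the signature from that comparison. Provided depletion is similar, I will set aside anything seen only with DjCas13d. If fewer than fifty genes qualify, the signature will be shorter.

7. We will confirm the leading genes with siRNA before ordering compounds, because hfCas13d can also cause some bystander loss.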